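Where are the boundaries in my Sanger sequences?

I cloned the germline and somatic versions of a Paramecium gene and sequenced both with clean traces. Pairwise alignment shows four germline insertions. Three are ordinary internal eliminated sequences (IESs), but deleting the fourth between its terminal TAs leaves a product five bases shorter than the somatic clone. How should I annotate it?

When two neighbouring IESs are excised, each leaves a TA, and the bases between them survive. Aligners cannot anchor on a tiny spacer, so they show one insertion. Your five missing bases could be a three-base spacer plus one TA.

Look for two TAs three bases apart at the somatic junction, then find that same motif inside the germline segment. Annotate two IESs if both parts are TA-bounded, each is at least about 26 bp counting one TA, and deleting both matches your somatic clone exactly.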